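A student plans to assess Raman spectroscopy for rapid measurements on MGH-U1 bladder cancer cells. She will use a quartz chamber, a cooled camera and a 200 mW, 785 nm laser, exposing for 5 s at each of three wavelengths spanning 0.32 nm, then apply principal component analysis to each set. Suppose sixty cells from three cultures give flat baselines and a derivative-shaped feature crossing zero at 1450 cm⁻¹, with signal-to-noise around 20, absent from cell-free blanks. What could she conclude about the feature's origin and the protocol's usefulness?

It helps to follow one cell through the measurement. It settles on inert quartz, waits its turn, and then receives at most 200 mW for 15 s, or about 3 J. Nearly all of that light passes through, because water and unpigmented cells absorb very weakly at 785 nm. I would estimate warming at roughly a degree or two, reaching a plateau quickly as heat flows into the surrounding liquid. The cell might mount a mild stress response to the light or the wait, but altering this feature appreciably would require destroying or losing a sizeable share of its protein and lipid. That is very unlikely under these conditions.

During those seconds, the excitation moves by 0.32 nm, which makes no difference to the cell but shifts its Raman bands by about 5 cm⁻¹ on the detector while the broad fluorescence stays essentially fixed. You might wonder whether three wavelengths track that shift too coarsely. They could if the steps were large relative to the band, but steps of about 2.6 cm⁻¹ are small against a width of roughly 20 to 40 cm⁻¹. The change is nearly linear, so principal component analysis can recover it from three positions. Finer sampling in the same total time would add readouts with little new information, and a signal-to-noise ratio of 20 shows that the sampling is adequate.

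She could therefore conclude that the feature is a real cellular Raman band, with the zero crossing marking the CH₂/CH₃ deformation of proteins and lipids at 1450 cm⁻¹. The derivative shape shows that it follows the excitation, and the blanks exclude the chamber and medium. The protocol suppresses background and reproducibly recovers this band with 15 s of exposure per cell, making it useful for rapid measurements. Performance on weaker bands or in distinguishing cell types would be a separate question.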